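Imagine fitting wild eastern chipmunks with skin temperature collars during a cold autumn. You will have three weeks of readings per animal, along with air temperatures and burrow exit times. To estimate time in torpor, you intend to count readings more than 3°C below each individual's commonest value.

What could go wrong?

Some wild female little brown bats at cool sites read cold for days, lowering such cutoffs until cold stretches count as normal. Should chipmunks behave likewise, you would underestimate torpor.

Would using the 80th percentile as the baseline guarantee success?

No. It is warm only when more than about a fifth of readings are warm.

What should you do?

Plot each trace with air temperature, exits and candidate baselines. Accept only baselines among warm readings, flag animals lacking one, and also report daily minimum skin temperature.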